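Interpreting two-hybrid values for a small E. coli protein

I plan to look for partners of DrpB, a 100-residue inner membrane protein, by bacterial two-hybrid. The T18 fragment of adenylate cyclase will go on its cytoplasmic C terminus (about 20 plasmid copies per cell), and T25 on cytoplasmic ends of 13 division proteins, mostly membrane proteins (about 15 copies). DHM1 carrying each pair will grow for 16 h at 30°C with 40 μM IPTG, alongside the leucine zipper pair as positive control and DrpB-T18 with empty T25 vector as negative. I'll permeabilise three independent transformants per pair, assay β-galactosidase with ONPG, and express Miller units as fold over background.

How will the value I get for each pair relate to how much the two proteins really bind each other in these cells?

Your negative control leaves T25 free in the cytoplasm, whereas most test pairs put both cyclase fragments in the inner membrane. Could that alone raise the signal? In a cell about 1 μm wide, a layer extending 5–10 nm from the membrane holds only a few percent of the volume, so tethering concentrates T25 near DrpB-T18 by roughly 20- to 50-fold. With both fusions expressed from multicopy plasmids for 16 hours, chance encounters and weak helix contacts can generate appreciable cAMP. Neither the empty vector nor the soluble zippers measure that background, and all three transformants will share it.

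Your values will therefore tend to overstate specific binding for membrane partners, and a pair could score several times background without any specific affinity. Nor will the ranking reliably follow binding strength. Fusions differ in abundance and geometry, the cAMP response is nonlinear, and native division proteins can bring together two fusions that never bind each other. A real partner can also score low if poorly expressed.

Pair DrpB-T18 with two or three unrelated inner membrane proteins carrying cytoplasmic T25, and test each division protein against an unrelated membrane T18 fusion, checking that expression is comparable. Use those values as your baseline. Pairs well above it are candidate partners, worth following up with interface mutations and crosslinking or co-purification near native expression levels.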